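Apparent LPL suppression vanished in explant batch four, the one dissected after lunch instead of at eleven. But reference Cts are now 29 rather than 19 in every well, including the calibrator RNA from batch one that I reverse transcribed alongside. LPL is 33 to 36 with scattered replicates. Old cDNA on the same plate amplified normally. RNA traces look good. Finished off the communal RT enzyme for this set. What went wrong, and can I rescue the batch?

Your best bet is a failed reverse transcription, probably from tired enzyme at the bottom of the communal tube. The batch one calibrator also shifted ten cycles, roughly a thousandfold, which clears the dissection time, and the normal old cDNA clears the qPCR. LPL at 33 to 36 is too near the detection limit to show suppression, so disregard this run. The batch should be rescuable from the remaining RNA.

1. Test fresh enzyme, buffer, dNTPs and primers on the calibrator and one or two batch four samples. Include a no-RT control and old cDNA on the plate. Omitted primers or dNTPs could also explain the failure, and this covers both.
2. Check the cycler program against the enzyme's instructions first, since someone may have edited it, and check your RNA input and cDNA dilution calculations.
3. If reference Cts return to about 19, redo the whole batch and calibrator with one master mix.
4. If they stay high, run the suspect cDNA diluted tenfold. An unchanged or earlier Ct suggests inhibition. If you DNase treated this set after the traces, also try untreated RNA, since that step can degrade RNA or inhibit RT. Column cleanup should remove inhibitors.

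If RNA is scarce, test on the calibrator alone. Only revisit the lunchtime dissection if suppression is still absent with good cDNA.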